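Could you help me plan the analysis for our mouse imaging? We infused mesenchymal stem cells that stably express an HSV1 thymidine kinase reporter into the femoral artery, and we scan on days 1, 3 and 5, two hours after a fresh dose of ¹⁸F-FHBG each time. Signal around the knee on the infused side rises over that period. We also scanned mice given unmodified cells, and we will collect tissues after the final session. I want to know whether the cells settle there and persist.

Your images arise when living cells make the reporter enzyme, which phosphorylates the freshly injected tracer and traps it inside them. Unbound tracer largely clears, and fluorine-18 has a half-life of about 110 minutes, so nothing measurable carries over between sessions.

Rising skeletal signal can mislead when cells are preloaded with ⁸⁹Zr-oxine or ⁶⁸Ga-oxine. Dying cells then release metal that circulates and deposits in bone, and the animals need a chelator from before injection onward. Your cells carry no radiometal, so a chelator would have nothing to clear. Go ahead with the standard reporter analysis.

1. Confirm that tracer purity met your usual specification and that uptake time and anesthesia were consistent across sessions.
2. Draw equal regions around both knees, using CT if you have it, and apply the same rules to every animal. Keep clear of the bladder and gut, where this tracer is normally excreted.
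3. Correct activity for decay to the time of that day's injection. Calculate percent injected dose per gram as 100 × tissue activity per gram ÷ injected activity.
4. Subtract the mean value for the same region and day in mice given unmodified cells. This is your most important comparison, because it accounts for uptake unrelated to the reporter. Use the opposite knee as a further check.
5. Plot each mouse over time, and compare the groups with an analysis that allows for repeated measurements.
6. At necropsy, confirm the cells' location with donor-specific qPCR or histology, sampling marrow and surrounding tissue separately.

Sustained signal above the controls supports the conclusion that living, reporter-expressing cells persist near the knee. A rise can reflect more cells, stronger expression or better tracer delivery, so use the tissue results before converting it into cell numbers.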